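If stained cells divide on schedule, a cell biologist will assume that the stain is harmless. But HeLa cells given the actin dye SiR-actin can keep good time while their surfaces blister and their actin clumps, probably because the dye holds filaments too firmly.

A worm geneticist feels equally safe when normal animals carrying a fluorescent marker look fine. Yet put certain markers into lin-42 mutants, which grow adult skin ridges prematurely, and that defect almost disappears, possibly because extra promoter copies mop up a regulator. Each time, a reassuring observation conceals a probe that is changing the answer.

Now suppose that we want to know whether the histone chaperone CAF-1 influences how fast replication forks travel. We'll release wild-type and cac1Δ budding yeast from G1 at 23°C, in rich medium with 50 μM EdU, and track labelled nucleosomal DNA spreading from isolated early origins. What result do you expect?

Once more our probe sits inside the working structure, where good behaviour in one setting guarantees nothing in another. EdU is our dye, replicating DNA our actin, and the healthy wild type our reassuring worm. Those cases can't tell you the direction, so I will. In cac1Δ, this dose can set off the checkpoint and severely hold back S phase, although without it the mutant replicates at about the usual time. The evidence is qualitative, and we don't know why it happens. You may well see the mutant lag, and wrongly announce that forks need CAF-1 to keep pace.

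For this job, as for maturation time courses, label both strains by density. Grow them on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, then release from G1 into light medium without EdU. Separate the MNase fragments on CsCl gradients and sequence the heavy-light DNA. Early reads should peak at origins, and you should expect broadly similar spreading in the two strains.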